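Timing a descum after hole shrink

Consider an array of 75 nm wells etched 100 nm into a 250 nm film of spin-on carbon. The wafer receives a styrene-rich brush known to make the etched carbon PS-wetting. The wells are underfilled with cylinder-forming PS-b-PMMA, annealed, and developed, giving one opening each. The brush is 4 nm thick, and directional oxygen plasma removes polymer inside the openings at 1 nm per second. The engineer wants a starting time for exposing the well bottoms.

A descum is normally sized to remove the brush and any thin skin of polymer above it. Before using that estimate, one asks whether anything would stop the cylinder well above the floor.

This happens when PS-wetting walls surround a PMMA-wetting floor, as can occur where a carbon template lands on TEOS oxide, even after a styrene-rich brush. PMMA blocks cover the oxide, and the PS joined to them builds a plug tens of nanometers thick.

Here the wells end within the carbon, with 150 nm of it still beneath them. Walls and floor are the same material, and the brush is known to make it PS-wetting. No oxide is exposed to draw down a PMMA layer. There is consequently no second material to characterize, and the ordinary estimate is the right starting point.

1. Take the 4 nm brush as the nominal residue.

2. Divide by the in-hole rate. At 1 nm per second, the nominal time is 4 seconds.

3. Add the usual overetch for variation and any thin polymer skin. An allowance of 50%, for example, gives 6 seconds.

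4. Multiply that time by the erosion rate at the top of the mask, and confirm that enough height remains for subsequent processing. Oxygen also attacks the carbon floor, so a slight recess is expected.

5. Run the descum and make the routine check of opening and diameter. The expectation of little residue over a PS-wetting floor comes from simulation, and the cross section normally taken when qualifying an etch will confirm clearance.

Extending the plasma to remove tens of nanometers would only consume mask, risk widening the holes, and dig into the carbon. The engineer should start at about 6 seconds.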